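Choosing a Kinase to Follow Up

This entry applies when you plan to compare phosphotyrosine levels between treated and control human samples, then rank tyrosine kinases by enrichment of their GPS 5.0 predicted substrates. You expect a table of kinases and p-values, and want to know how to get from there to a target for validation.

If several kinases rank together, do not rely on greater stringency to break the tie. Moving from a 15% to a 4% false-positive rate increases the overlap among these kinases' predicted substrates.

Generate a ranking at each of the two rates and read them side by side. The looser one uses more distinct sets with more false positives, and is not proven to point to the correct enzyme more reliably. Trace each leading result back to its changed sites, and send every kinase that shares those supporting sites on to validation.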